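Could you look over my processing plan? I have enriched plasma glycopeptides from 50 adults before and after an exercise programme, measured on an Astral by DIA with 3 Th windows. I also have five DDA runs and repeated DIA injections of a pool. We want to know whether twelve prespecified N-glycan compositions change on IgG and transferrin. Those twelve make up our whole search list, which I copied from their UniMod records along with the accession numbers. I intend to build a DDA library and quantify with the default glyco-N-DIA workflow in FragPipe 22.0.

Your plan suits the question. That workflow causes trouble when a search includes glycans without UniMod identifiers, because they are identified and then left out of the exported library. In broad discovery work the loss can approach half, more runs cannot cure it, and a direct DIA search in Byonic using MS1-derived precursors goes deeper. All twelve of your compositions have UniMod records, however, so the filter has nothing to remove. Go ahead with the library.

1. Load the five pooled DDA files and the DIA files, and label each with its true data type.
2. Search the DDA data against a human protein database with decoys, using your twelve compositions and the enzyme and alkylation settings that match your preparation.
3. Keep the usual 1% false discovery rate filters, including the glycan assignment filter, and build the library.
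4. Quantify all participant samples and pooled DIA injections against that library with the same settings.
5. Use the repeated pool to assess drift, missing values and precision. For each glycopeptide, the coefficient of variation is the standard deviation divided by the mean. Fix your acceptance limit before looking at the exercise effect.
6. Review the chromatographic peaks, Y ions and monoisotopic assignments for the glycopeptides you will report. As in any glycopeptide analysis, an isotope error can confuse one sialic acid with two fucoses, and oxidation can make a fucose look like a hexose.
7. Divide each glycoform's intensity by the summed intensity of the measured glycoforms at that site. This helps separate a shift in glycosylation from a change in protein concentration.
8. Compare each person's before and after values with a paired analysis, and correct for multiple testing.

In the paper, describe the values as relative abundances within your prespecified panel. You need no additional search engine or instrument time.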